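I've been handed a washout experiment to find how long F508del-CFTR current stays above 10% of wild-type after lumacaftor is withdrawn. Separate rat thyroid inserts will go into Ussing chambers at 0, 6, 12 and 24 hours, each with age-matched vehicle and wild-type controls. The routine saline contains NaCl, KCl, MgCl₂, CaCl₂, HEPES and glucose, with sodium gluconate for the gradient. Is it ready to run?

The obvious objection is that cultures change over a day, but the age-matched controls handle that.

I'm less sure about asking for peak performance in so bare a solution. Energy alone doesn't meet every requirement, and an unmet one gets blamed on the protein. Fly cells short of cholesterol secrete the Hedgehog protein poorly, for example, while a truncated form that needs none comes out as usual.

My bath lacks phosphate, and my reference is similarly indifferent to the lack. The curve would start too low and probably cross 10% too soon, so I'd call the rescue short-lived.

Without phosphate, lumacaftor-rescued current in these cells is about fourfold lower, while wild-type isn't detectably changed. So the recipe needs amending first. I'll add 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ to both baths, cut KCl to offset the 4.9 mM potassium, and set pH 7.4 at 37°C. The sodium gluconate stays, since the effect depends on apical sodium, and every group at every time gets these solutions.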